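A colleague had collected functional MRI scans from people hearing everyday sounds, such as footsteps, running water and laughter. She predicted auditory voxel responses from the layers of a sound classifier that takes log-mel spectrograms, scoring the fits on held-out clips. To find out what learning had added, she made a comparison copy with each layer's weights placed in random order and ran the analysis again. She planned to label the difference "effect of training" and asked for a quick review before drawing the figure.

Reordering trained weights is a common control because it keeps their distribution, but it can erase sound information that a network has before any training. Default weights are usually small and transmit most of the input. Trained weights tend to be larger and, once scrambled, probably saturate units. Her figure could therefore count damage as learning.

She should rebuild the classifier with its default initialization under several seeds, keeping fixed preprocessing and loading no learned weights or normalization statistics. She should then run the identical voxel regression on the log-mel input. Early layers of the rebuilt network should score close to that, and a large deficit calls for a search for saturated or silent units.

The figure should show trained minus rebuilt, next to the best spectrogram model chosen on validation clips from candidates including log-mel and a cochleagram. Her existing run is still useful, because rebuilt minus reordered reveals how much her original control contributed. That penalty has had little direct testing, so she needs to measure it for these sounds.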